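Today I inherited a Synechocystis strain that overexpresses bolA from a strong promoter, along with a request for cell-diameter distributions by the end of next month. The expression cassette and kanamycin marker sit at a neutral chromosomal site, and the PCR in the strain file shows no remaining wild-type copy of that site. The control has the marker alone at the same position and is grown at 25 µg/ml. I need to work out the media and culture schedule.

The cassette is in the chromosome and is fully segregated, which settles the choice of medium. Every chromosome copy already carries it, so kanamycin has no independently replicating plasmid to enrich and no remaining wild-type copies to displace.

I would be wary if this same gene were strongly expressed from a replicating vector. Such a strain can be limited to roughly a tenth of the control's antibiotic dose, apparently because selection favors more copies and too much protein. It can also grow at first and lyse several transfers later. That would justify titrating into the low single digits over repeated subcultures. The argument does not apply to this strain, so I will use the ordinary 25 µg/ml.

My schedule is as follows.

1. I will streak both strains on BG-11 with 25 µg/ml kanamycin and repeat the PCR, as I would for any inherited stock.
2. I will start three liquid cultures of each from separate colonies at that concentration, keeping light, temperature and shaking identical. I will also freeze fresh stocks.
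3. Once the starters have grown, I will dilute them to equal optical density and harvest during exponential growth, since growth phase can affect cell size.
4. I will compare BolA in the two strains by immunoblot. A correct insertion does not prove that extra protein is being made.
5. I will image samples from those same cultures with fixed microscope settings, code the filenames, and apply one rule for measuring dividing cells.
6. I will plot the diameter distributions and compare the strains using cultures as the replicates.

Extra BolA could still affect growth through the strength of the promoter itself. If it does, I will record that as part of the phenotype, and I would not expect less kanamycin to relieve it. One batch of standard medium will serve both strains.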